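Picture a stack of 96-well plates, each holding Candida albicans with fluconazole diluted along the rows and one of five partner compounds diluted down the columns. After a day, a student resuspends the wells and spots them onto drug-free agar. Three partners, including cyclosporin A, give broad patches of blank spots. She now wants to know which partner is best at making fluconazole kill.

She should repeat the matrix and incubate it for 72 h before choosing. A blank spot on day one can hide survivors, and tolerant cells grow slowly in fluconazole over several days. Cyclosporin wells may therefore fill up again, while wells that looked identical with another partner stay clear of detectable live cells.

On day three, she resuspends each well, spots 2 µl onto drug-free agar and allows 24–48 h for recovery. Now, one colony from 2 µl represents 500 colony-forming units (CFU) per ml, so spots give her only a shortlist. To order it, she starts those combinations near 10⁵ CFU/ml and counts washed cells daily, plating 100 µl undiluted alongside dilutions.

Her score is log₁₀ of the starting count minus log₁₀ of the 72 h count. Three logs qualifies as fungicidal, and partners below detection tie. Speed earns no credit.

The evidence for this regrowth covers few conditions, so she should keep cyclosporin in the run and compare its first and third days herself.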